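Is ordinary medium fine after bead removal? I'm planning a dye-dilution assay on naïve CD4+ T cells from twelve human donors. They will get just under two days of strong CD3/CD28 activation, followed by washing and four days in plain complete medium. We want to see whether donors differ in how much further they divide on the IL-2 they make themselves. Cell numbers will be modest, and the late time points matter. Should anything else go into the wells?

Replate in plain medium, just as you intend. You want differences that depend on the cells' own IL-2, so that IL-2 has to be free to act.

Extra ingredients come up when people block IL-2 and CD25 after withdrawing the stimulus. Blockade costs survival, and if late counts get too thin, adding 31.6 U/mL IL-2 with the antibodies keeps more cells without detectably extending division. However, blockade can hide the donor differences you are after, with or without that supplement. Adding IL-2 by itself would also muddy your question, since every donor's cells would have an outside supply.

Plain medium gives usable division estimates. Wash twice after removing the beads, and seed all donors at the same density and volume so that secreted IL-2 accumulates under comparable conditions. Use counting beads to measure live cells in each generation daily. Divide the count in generation i by 2^i to get C_i, then calculate mean division number as Σ(i × C_i)/ΣC_i. Plot ΣC_i alongside it to follow survival.

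Keep your medium as it is and compare those curves across the twelve donors.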